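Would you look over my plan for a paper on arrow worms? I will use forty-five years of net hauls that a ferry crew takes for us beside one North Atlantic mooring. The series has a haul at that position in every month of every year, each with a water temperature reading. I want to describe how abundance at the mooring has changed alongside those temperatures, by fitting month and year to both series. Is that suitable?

Yes, it is. Trouble arises when scattered ship samples are interpreted against a whole province's warming. In the open North Atlantic, the sampled locations can stay flat or cool while the province warms.

Your question concerns one position, covered evenly throughout, and your temperatures come from the hauls themselves. The temperature trend you quote is therefore the one your samples experienced. Fit month effects and a year slope to abundance and to temperature, and report the two slopes, with 95% intervals, as the changes at your mooring.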